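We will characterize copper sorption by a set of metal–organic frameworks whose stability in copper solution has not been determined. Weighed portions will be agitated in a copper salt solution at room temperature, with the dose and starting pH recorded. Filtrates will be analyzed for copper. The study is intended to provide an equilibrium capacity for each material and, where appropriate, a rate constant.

**Rationale.** Capacity will be based on a demonstrated plateau. A framework that is unstable in copper solution can take up copper rapidly and later release a portion. For ZIF-8 in copper chloride, a 30-minute value can overstate equilibrium uptake by roughly 20–30% despite close replicates. The mechanism is unresolved and results are inconsistent between laboratories, so we will treat this as a risk to be tested for each material. No fixed correction will be used.

**Step 1: Sampling.** Each combination of sorbent, salt and dose will be run in triplicate with a sorbent-free blank. We will measure pH and promptly filtered copper at approximately 10, 20, 30, 75 and 120 minutes and at 24 hours.

**Step 2: Detecting release.** Concentration will be plotted against time. Any increase exceeding replicate scatter will prompt finer refiltration of a late sample to exclude particles. An increase that persists will be classed as release. A changed diffraction pattern will not be accepted as a diagnosis, because a sorbent can transform while retaining copper.

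**Step 3: Locating the plateau.** Successive late readings must agree within scatter and show no continuing trend. We will establish this time separately for every material.

**Step 4: Calculating capacity.** We will use q = (C₀ − C)V/m, where C₀ is initial concentration, C is plateau concentration, V is solution volume and m is initial sorbent mass. Any higher, earlier uptake will be tabulated as transient.

**Step 5: Fitting kinetics.** The pseudo-second-order model describes only rising uptake, so its parameters will not be reported for curves that decline.

**Step 6: Deciding what to report.** Where copper falls and remains level, later tests under identical conditions will use one reading at the earliest plateau time. Where it rebounds, we will report the late plateau. Where it is still changing at 24 hours, we will extend the run or label the uptake with its contact time.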